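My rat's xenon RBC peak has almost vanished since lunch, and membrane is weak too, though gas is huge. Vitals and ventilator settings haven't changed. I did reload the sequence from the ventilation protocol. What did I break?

Most likely the reload put your transmit frequency back on gas, so you're barely exciting the dissolved peaks. Move it about 210 ppm above gas, roughly 2.5 kHz per tesla.

Before spending another dose, compare a morning header with the current one. If the frequency matches, restore the pulse shape and duration, since a broader excitation hits the gas. Then check TE, because dissolved signal dies within a millisecond or two, followed by TR and flip angle, since rapid, strong pulses suppress RBC most. Confirm the receiver bandwidth covers all three peaks.

The easiest fix is to copy the morning scan and test one small dose. If identical settings still fail, check tube position and for xenon leaking near the coil.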